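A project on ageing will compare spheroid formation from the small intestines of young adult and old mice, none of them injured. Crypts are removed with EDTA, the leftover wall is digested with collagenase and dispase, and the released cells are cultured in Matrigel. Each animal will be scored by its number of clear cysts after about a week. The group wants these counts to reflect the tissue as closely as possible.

A cyst requires both a capable cell and conditions that start it growing. Spreading on a surface may supply that start by mimicking injury, although this is unproven. Cells suspended in gel miss that step, even above an underlay, so roughly two thirds of mice may score zero, resembling biological variation. It follows that attachment must precede covering. Seed cells in liquid growth medium onto set Matrigel, incubate for one hour at 37°C, remove the liquid, and overlay with more gel. Expect most animals to yield, but check both ages by splitting digests between formats.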